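Growth-inhibition assays are meant to show which vaccine raises better antibodies against a parasite. Yet separate cohorts of rabbits given an identical vaccine can differ severalfold in antibody potency, for unknown reasons, so an archived comparator can mislead. Variation within a batch says nothing about what changes between batches, and any borrowed benchmark carries its original conditions with it.

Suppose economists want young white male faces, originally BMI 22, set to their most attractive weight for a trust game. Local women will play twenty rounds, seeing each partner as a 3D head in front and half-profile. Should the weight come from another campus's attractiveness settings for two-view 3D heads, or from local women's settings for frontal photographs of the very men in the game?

Either benchmark crosses a boundary that its error bars never sampled, one of raters and the other of display. The rabbits might suggest that matching the cohort matters most, but which boundary counts is a fact about each system. Here the photographs are the misleading archive, and would probably leave the partners too thin.

On the limited evidence available, rater groups differ by only 0.1 to 0.2 BMI units. Two-view 3D, for reasons unexplained, raises the optimum by about 1.4 and cancels the slimming favoured in photographs. The economists should take the other campus's figure, expect it to lie near 22, and confirm it with a short adjustment task on the game's own display.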